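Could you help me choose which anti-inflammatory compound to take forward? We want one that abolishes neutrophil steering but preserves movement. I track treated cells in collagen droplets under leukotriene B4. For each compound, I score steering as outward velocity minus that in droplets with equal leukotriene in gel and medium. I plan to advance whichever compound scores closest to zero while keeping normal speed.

Outward movement arises from gradients of free attractant, which equal additions may still leave, possibly through adsorption to collagen. Your subtraction could therefore make a partial inhibitor look complete. Evidence is limited, so measure that control's drift yourself.

For vehicle and each compound, add attractant-free and gel-only droplets. Score steering as test outward velocity minus attractant-free velocity, with confidence intervals across donors. Inward movement in gel-only droplets means steering survives. Use the equal-addition droplets to compare speeds, and advance a compound that preserves speed while suppressing migration in both directions.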